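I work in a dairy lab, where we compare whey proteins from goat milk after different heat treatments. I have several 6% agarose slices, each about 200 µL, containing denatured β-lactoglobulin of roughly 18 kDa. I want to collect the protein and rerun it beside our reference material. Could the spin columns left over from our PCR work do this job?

Yes, provided you can sacrifice the disulfide bonds, because the decisive ingredient is a reducing agent present before the gel melts. An unmodified DNA cleanup tends to leave protein stranded on the membrane, perhaps crosslinked by oxidation, and putting DTT in the final buffer alone does not solve that.

Give each slice 2 mL of 7.5 M NaI plus 0.8 mL of 3.75 M NaCl, for a binding mixture of 5 M and 1 M. Dissolve 30 mg of fresh DTT in it to reach 1%. Since your protein is small, setting the pH a little below 5 should add some yield. Then warm it just enough to liquefy the agarose and load it over several spins. Replace the kit wash with absolute ethanol so the protein stays put, and collect it in pH 8 Tris (20 mM) with 0.1% SDS.

How much you will gain is uncertain. Take a measured amount of your reference through with and without DTT, and judge the eluates against serial dilutions of it.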